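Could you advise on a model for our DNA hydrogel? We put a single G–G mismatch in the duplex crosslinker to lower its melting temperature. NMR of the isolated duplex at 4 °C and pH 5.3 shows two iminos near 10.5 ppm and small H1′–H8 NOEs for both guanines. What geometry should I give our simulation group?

Ordinarily, small NOEs would mean anti restraints, but these guanines may be flipping between syn–anti and anti–syn, which broadens the telltale syn peak. Assume an exchanging Hoogsteen pair for now, with one imino bonded and one exposed.

Order the crosslinker with one mismatch guanine N1-methylated to hold it syn. Run an aromatic carbon–proton HSQC and look for its C8 roughly 4 ppm downfield of the anti guanines. Precedent is limited, so check that the exposed imino disappears while the others stay put. If both tests pass, send your colleagues both orientations.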